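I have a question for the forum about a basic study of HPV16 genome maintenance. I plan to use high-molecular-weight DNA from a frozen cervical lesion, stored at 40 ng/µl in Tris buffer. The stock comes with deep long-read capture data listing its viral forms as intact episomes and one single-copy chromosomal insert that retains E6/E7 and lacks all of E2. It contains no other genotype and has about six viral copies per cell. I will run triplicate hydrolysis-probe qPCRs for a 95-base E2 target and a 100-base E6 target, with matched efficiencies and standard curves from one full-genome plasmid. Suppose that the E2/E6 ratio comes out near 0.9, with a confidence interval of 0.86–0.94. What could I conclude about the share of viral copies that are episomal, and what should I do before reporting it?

Your ratio estimates the episomal share only if every episome carries both targets and every integrated copy carries E6 alone, so it is worth checking how that could fail in this stock.

The usual problem is integrated DNA that retains E2, either in tandem full-length copies or because the breakpoint misses the amplicon. Your deep long-read data address both, showing one single-copy insert that lacks all of E2 and retains E6. They also show intact episomes and no other genotype, which disposes of deleted circles and cross-reaction with another HPV type.

Could a ratio this close to one be assay bias? Matched efficiencies and a shared plasmid carrying both targets remove the main sources, since an error in plasmid concentration cancels in the ratio. Unequal degradation is implausible with high-molecular-weight DNA and amplicons of 95 and 100 bases. Your interval also excludes one, in agreement with the independently detected insert.

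The copy number might seem to conflict. If every cell had one insert among six viral copies, you would expect (6 − 1)/6, or about 0.83, just below your interval. But six is an approximate average, and a lesion can include stroma and infected cells without the insert. A ratio of 0.9 implies about 6 × (1 − 0.9) = 0.6 inserts per cell, which is entirely plausible.

You could therefore conclude that about 90% of the HPV16 copies in this DNA are episomal, with a confidence interval of 86–94% reflecting measurement precision. That describes viral copies in this specimen, rather than the proportion of cells carrying episomes. I am confident in that reading and see no need for another experiment. Run the qPCR as planned and report the estimate together with the long-read structures that justify it.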